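An RNA trimmed at both ends can fold wrongly, then regain its proper fold when trimmed further. The first cut probably leaves strands of severed helices free to pair in the wrong places, and the second clears them away.

Likewise, a protein normally released from a complex by phosphorylation can stick when some of its target serines are replaced, yet behave normally when all are. The extra substitutions probably loosen its grip. In both cases, a partial change does harm that a fuller change doesn't.

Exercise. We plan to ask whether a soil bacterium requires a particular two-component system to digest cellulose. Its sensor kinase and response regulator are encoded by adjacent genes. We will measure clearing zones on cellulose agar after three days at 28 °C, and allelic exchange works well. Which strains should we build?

Solution. The question concerns a whole unit that can be dismantled in pieces. Whatever stays behind may interfere, making the missing piece seem necessary. A single deletion corresponds to the half-trimmed RNA or partly substituted protein, since it leaves a kinase or regulator unpartnered, possibly exchanging phosphate with the wrong molecules. Both singles could therefore clear cellulose poorly even if the system is dispensable. How often this happens is unknown.

Complementation cannot exclude it, because returning the gene also restores the partnership. Build the double deletion alongside both singles, all unmarked and in frame. Complement each at near-native expression, include empty-vector controls, and assay everything beside the wild type. Call the system required only if the double has a defect that restoring both genes rescues. If the double's confidence interval excludes a meaningful defect, report the system as dispensable under these conditions.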